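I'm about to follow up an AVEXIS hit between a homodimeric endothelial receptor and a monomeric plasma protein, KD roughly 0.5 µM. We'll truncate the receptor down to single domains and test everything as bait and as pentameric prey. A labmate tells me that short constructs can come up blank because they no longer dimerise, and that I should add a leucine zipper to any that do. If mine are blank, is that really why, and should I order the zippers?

That explanation is possible, but it has not been demonstrated. Having only a fraction of the fragment active could also account for such a result. What is known is that a homodimer's isolated domain can be blank in both plate orientations while binding with about intact affinity as the immobilised protein in surface plasmon resonance (SPR). Testing by SPR works under either explanation, so do it before ordering zippers.

1. Capture around 150 response units of biotinylated tag on a streptavidin chip. Give each blank truncation and the intact ectodomain its own cell, at 150 × its mass / tag mass.
2. Gel-filter the plasma protein just beforehand. Run 0.05 to 5 µM in HBS-EP at 37°C and 20 µl/min, regenerating each time and checking that duplicates coincide.
3. Subtract the tag signal and fit plateau response against concentration C using R = Rmax × C / (KD + C).

Failure of the intact protein means the assay needs repair. If only that protein binds, increase fragment loading and assess folding, then move to zippers or neighbouring pairs. Otherwise, map the site to your shortest construct with a KD near the intact value.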